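# Checking a gene family before and after a knockout

A wild-type, near-haploid human cell line can lack detectable FASTKD2 mRNA and protein while expressing the other five FASTK family members. If you assume the whole family is present, you risk misreading a knockout. In any gene family, deleting an unexpressed gene removes no protein, and deleting its relative leaves two members missing.

Results for HAP1 differ between laboratories: parental stocks can either lack or express FASTKD2. The cause and the frequency of each state are unknown. Whatever your line or gene family, check your own cells by default. Checking takes days, while a misread knockout can cost months.

1. Before designing or interpreting a knockout, measure the target and its paralogs in your parental stock by RT-PCR and immunoblot. Include an expressing line, such as 143B for FASTKD2, to distinguish absence from assay failure. For mitochondrial proteins, blot both whole-cell lysate and extracted mitochondria, with a loading control such as mtHSP70.

2. If the target is absent, first try an expressing stock or line, or introduce the gene. If a paralog is absent, try restoring it, or report the absence and limit conclusions about compensation to the expressed members. Whether missing FASTKD2 alters other knockout phenotypes isn't established.

3. After editing, blot the family and related machinery alongside parental cells, since their levels can rise or fall. Cells lacking either FASTKD3 or FASTKD5 can have less of the other, possibly because the proteins stabilize each other, though clonal variation could also explain it. Confirm any change with an independent clone or rescue before attributing it to the knockout.

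4. To learn whether relatives overlap, compare single and double knockouts. This requires extra lines but reveals combined and dominant effects that single knockouts miss. For FASTK proteins, measure both precursor and mature mitochondrial RNA.

5. Measure mitochondrial translation in those lines. Incubate for 20 min in methionine- and cysteine-free medium, add 100 μg/ml emetine for 5 min, then label for 1 h with 200 μCi/ml 35S-methionine/cysteine mix. This requires radioactive work but catches cases where RNA levels mislead. Without both FASTKD4 and FASTKD5, ND5 synthesis can remain normal when its mature mRNA is almost undetectable.

Even with a silent paralog, comparing parental, knockout and rescued cells shows whether that particular stock needs an expressed gene. Likewise, knocking out an expressed target can still validate an antibody for use in that same stock.

For broader conclusions, use the usual single-knockout interpretation if the whole family is expressed and neither paralogs nor related machinery change after editing. Otherwise, change the background or limit your claim to the one you measured.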